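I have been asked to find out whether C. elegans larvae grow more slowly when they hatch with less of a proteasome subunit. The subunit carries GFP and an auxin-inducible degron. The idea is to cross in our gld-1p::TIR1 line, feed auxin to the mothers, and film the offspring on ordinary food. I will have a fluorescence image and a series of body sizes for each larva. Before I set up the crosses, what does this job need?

Above all, I need larvae that really hatch with less protein, and a germline driver does not guarantee that. With the ribosomal protein RPS-26, treating sun-1p::TIR1 mothers lowers hatchling levels and slows early growth, whereas a gld-1p line leaves those levels unchanged even at 1 mM auxin. That knowledge covers one target and one line per driver, under different regimens. For my subunit it is something to check for, so I will make sun-1p my main strain and run our gld-1p line beside it.

1. I will raise well-fed mothers at 25°C, off auxin, until L4.
2. Half of each strain will spend 24 hours on 250 µM IAA. The rest will be untreated controls of the same strain, in case the tag itself affects size.
3. I will collect embryos and hatch them without auxin.
4. I will measure GFP per pixel in many fresh hatchlings, and also in the mothers' distal germlines. RPS-26 falls by roughly a tenth, so I should be ready for a small change. I can titrate auxin against the hatchling signal.
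5. I will image individuals every 10 minutes and calculate growth from about 2.5 to 6 hours after hatching. RPS-26 largely recovers during L1, and my protein might too.

If sun-1p does nothing, I will check the auxin and the degron. If gld-1p depletes hatchlings, I can keep it. Otherwise it gets one retry at 1 mM before I drop it.

Why that driver fails for RPS-26 is unsettled. In my worms, strong distal loss with normal hatchlings would point to where or when it acts. No loss anywhere would suggest too little TIR1, and a slight distal dip would fit either. Even success with sun-1p will not separate reduced loading from degradation in the embryo.

I will start the sun-1p cross first, and interpret growth only in a strain with a confirmed drop at hatching.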